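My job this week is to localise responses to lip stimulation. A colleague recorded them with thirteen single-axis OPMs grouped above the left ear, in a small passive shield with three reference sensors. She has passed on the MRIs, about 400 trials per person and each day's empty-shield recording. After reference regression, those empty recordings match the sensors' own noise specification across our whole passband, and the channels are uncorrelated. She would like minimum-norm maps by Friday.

Reference regression followed by minimum norm is my default, and its weakness is that strong shared interference can slip through in a small shield. When that happens, homogeneous field correction can improve SNR despite shrinking the response considerably.

Here, however, regression leaves only independent sensor noise. A lingering uniform field would have raised the spectra and correlated the channels, and I have neither sign. I would be giving up signal for nothing. I'll filter, drop bad channels, regress, average and invert with the ordinary lead field.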